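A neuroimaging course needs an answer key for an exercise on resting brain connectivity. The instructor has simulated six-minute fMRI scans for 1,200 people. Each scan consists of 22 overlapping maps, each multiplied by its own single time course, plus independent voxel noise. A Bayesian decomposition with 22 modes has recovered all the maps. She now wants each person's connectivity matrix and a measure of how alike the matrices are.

Begin with how a scan was generated: Y = MA + E, where M holds the maps, A their time courses and E the noise. Network k contributes m_k a_k, a matrix of rank one.

In a real brain, a broad network may instead contribute m_1 a_1 + m_2 a_2 + …, with temporally distinct parts. One fitted time course must then blend them, which can create spurious edges that differ between people. That is the reason to try 100–150 modes in stochastic PROFUMO on large cohorts, giving the parts modes of their own.

Here each network has exactly one time course by construction, and all 22 were recovered. The sum has only one term, so extra modes would have nothing to separate. Keep the existing fit.

For each person, form the correlation matrix C of the 22 time courses and compute P = (C + 0.01I)⁻¹, where I is the identity matrix. The partial correlations are r_ij = −P_ij/√(P_ii P_jj). Transform them with z = atanh(r), correlate the upper triangles between every pair of people, and put the average in the answer key.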